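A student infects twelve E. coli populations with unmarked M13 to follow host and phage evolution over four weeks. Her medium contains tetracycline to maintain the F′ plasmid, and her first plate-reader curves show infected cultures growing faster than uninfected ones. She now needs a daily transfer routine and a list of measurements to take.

**Most people would simply dilute each culture daily. Why is that insufficient?**

M13 can vanish from most populations despite the growth benefit and F′ selection, probably because some daughters inherit no phage.

**What should she do instead?**

She should add about 1% uninfected ancestor daily, including to controls. At similar culture densities, she combines 196 µl medium, 2 µl previous culture and 2 µl of 1:100 diluted ancestor, freshly grown from frozen stock.

**How can she confirm persistence?**

She should regularly spot each population's filtrate on susceptible ancestor, because fast growth can outlast infection.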